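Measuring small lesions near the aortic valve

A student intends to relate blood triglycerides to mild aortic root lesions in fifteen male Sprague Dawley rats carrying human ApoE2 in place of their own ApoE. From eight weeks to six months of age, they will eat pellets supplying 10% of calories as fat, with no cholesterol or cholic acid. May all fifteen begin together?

Young males of this genotype die within three weeks when given a Paigen diet of 21.2% fat, 1.25% cholesterol and 0.5% cholic acid. Laboratories differ in what they find, so users of that feed should verify survival locally.

These pellets, however, are a normal diet, which avoids those deaths while still yielding high blood lipids and mild root lesions. About half of ApoE2 rats develop scarred liver nodules whatever they eat. No survival pilot is needed, and the student should enroll all fifteen under routine care.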